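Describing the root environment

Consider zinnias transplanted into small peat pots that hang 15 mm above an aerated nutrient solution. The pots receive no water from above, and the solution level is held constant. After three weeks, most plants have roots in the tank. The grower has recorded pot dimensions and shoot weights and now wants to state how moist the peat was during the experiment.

Inspect the roots without lifting the pots, and report moisture separately for pots with no roots in solution, separate roots, or a continuous wet bundle. Although the peat never touches the liquid, just three roots clinging together can wick enough across this gap to hold it above 70% water by volume. Before roots cross, it may fall below 30%. Pots with separate roots need measuring. These figures rest on limited observations in one crop, so oven-dry samples from each class, and in future runs also sample soon after transplanting.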